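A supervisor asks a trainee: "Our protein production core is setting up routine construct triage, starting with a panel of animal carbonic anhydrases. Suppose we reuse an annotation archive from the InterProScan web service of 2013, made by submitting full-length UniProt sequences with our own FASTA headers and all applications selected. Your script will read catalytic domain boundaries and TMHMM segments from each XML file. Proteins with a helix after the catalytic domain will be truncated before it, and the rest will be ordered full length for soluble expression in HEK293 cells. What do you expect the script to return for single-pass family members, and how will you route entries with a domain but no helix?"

I expect the single-pass members, CA IX, XII and XIV, to have an extracellular catalytic domain followed by one helix and a short tail. TMHMM should find that helix if it ran. It may also mistake a signal peptide for a helix, but that lies before the domain and would not trigger truncation.

Did it run, though? Selecting all applications suggests so, but InterProScan also saves time by returning precalculated matches for sequences it recognizes. Recognition uses a sequence checksum, so our own headers would not prevent it, and full-length UniProt sequences are exactly what it would recognize. My recollection is that the stored matches in older versions covered the domain databases but omitted TMHMM and SignalP. I am not sure whether the service used in 2013 filled that gap by running them separately. If it did not, my script would return a good catalytic domain and no helix even for CA IX, without any error, and I would order a membrane protein as a soluble construct.

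Even a real TMHMM negative leaves a problem. CA IV carries a C-terminal GPI attachment signal that TMHMM can miss, and HEK293 cells will process that signal and tether the protein to their surface. Cytosolic members such as CA II and secreted CA VI are reasonable to order full length, but their XML entries could look just like those of the anchored proteins.

I therefore expect that the single-pass members may come back with a domain alone, and the risk of ordering anchored proteins is too real to make full length the default. Fresh predictions take minutes and remove any dependence on my memory of the service. I will keep the archived domain boundaries, mark entries without a helix as unresolved, and run current topology and GPI predictions on them, truncating before any C-terminal anchor and ordering only the remainder full length.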